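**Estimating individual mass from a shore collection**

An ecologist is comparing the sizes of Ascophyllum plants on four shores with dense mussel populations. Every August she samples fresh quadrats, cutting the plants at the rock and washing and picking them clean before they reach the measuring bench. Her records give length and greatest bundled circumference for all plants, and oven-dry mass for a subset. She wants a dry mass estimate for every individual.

The standard predictor, length L times maximum circumference C squared, suits these records. Fit ln(B) = a + b ln(LC²) to the subset with known dry mass B, checking that it spans the sizes collected. Test whether slopes differ among shores before pooling them. Estimate each remaining mass as exp(a + b ln(LC²) + s²/2), where s² is the residual variance of the regression.

Mussels do undermine this predictor when the same attached plants must be measured year after year. Shells caught in the canopy add to its girth, and pulling apart shoots bound by byssus threads damages the individuals being followed. Such work calls for circumference taken 2–3 cm above the holdfast, which predicts mass less closely but can be measured without untangling anything.

Here, however, the plants are cut and cleaned before measurement. No shells lie under the tape, and no plant has to survive for another visit. The abundance of mussels on the shore therefore gives no reason to change. Moving to basal circumference would only sacrifice precision, so she should keep maximum circumference.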